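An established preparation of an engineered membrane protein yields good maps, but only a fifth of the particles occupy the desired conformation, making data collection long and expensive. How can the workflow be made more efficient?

I'd first try shifting the population before freezing, since going from 20% to 40% halves the collection needed. Keep the established construct and screen whatever should favor the state, such as a ligand, ion, nucleotide, pH or binding partner. Use ligands at ten or more times Kd and in excess over protein, and compare 15 to 30 minute incubations at 4 °C, room temperature and, if tolerated, 37 °C. Lipid composition is the next variable, because detergent and nanodiscs can favor different states.

Use a conformation-sensitive solution assay if you have one, then collect 500 to 1,000 movies on the best two or three conditions alongside your current one. Classify them against the same references from your existing data. Rank by desired particles per hour and angular coverage, since a higher fraction is little help on a sparse or badly oriented grid.

If the population won't move, a state-selective Fab or nanobody is the strongest alternative, especially if one exists already. It can also aid alignment, and your current map lets you check for distortion. Purifying out the desired state only helps if exchange is slow or the binder stays attached. I'd leave further mutations until last, because they need fresh functional validation. If you get that far, first try reverting any existing substitution that might work against your state, such as a proline in a helix that needs to be straight.

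Meanwhile, make collection cheaper. Raise particle density until particles are close but not overlapping, and use beam-image shift with several exposures per hole. If about 3 Å is sufficient, moving from 0.83 to 1.1 Å per pixel gives roughly 75% more area per image, although exposures may lengthen. Classify live, and use subsets of your existing data to plot inverse squared resolution against log particle number so you know when to stop.

Before any bench work, check whether the desired fraction varies with ice thickness or grid, since better hole selection could be a free gain. If you only need one or two more structures, these collection changes will probably cost less than redeveloping the sample.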